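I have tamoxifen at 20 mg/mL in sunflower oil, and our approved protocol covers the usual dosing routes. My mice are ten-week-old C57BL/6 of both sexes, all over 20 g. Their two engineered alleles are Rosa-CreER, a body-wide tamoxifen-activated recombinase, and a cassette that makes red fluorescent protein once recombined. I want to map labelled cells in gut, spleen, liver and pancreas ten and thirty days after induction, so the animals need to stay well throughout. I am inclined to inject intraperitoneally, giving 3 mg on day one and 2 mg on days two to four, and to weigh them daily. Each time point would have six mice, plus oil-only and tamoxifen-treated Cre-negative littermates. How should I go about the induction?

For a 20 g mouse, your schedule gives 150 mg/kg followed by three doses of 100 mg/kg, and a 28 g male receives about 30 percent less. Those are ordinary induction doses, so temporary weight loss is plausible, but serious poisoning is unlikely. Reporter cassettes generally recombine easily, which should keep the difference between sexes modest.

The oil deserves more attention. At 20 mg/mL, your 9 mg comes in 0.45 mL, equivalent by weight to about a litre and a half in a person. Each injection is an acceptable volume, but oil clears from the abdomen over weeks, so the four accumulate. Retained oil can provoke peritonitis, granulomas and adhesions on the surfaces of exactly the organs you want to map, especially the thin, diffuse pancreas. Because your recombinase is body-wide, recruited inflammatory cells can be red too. But is there anything about these mice that would turn local irritation into illness or a misleading map? At these volumes, a reaction to clean oil is usually mild and lies mainly on the surfaces and in the surrounding fat. In sections, you can distinguish it from the tissue within, and the oil-only littermates will show what it looks like.

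The answer might differ if recombination removed a protective gene or heightened stress responses, because a tolerable injection could then become harmful. Yours only switches on a fluorescent protein. Widespread CreER activity can stress dividing cells, but healthy adults generally tolerate a four-day course, and daily weighing should catch an exception.

Go ahead intraperitoneally, giving 0.15 mL on day one and 0.10 mL on days two to four, with your planned controls and weighing. Use clean, fully dissolved stock and alternate sides of the lower abdomen. You may see a brief dip in weight, but I am confident that this is a suitable induction for both time points.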